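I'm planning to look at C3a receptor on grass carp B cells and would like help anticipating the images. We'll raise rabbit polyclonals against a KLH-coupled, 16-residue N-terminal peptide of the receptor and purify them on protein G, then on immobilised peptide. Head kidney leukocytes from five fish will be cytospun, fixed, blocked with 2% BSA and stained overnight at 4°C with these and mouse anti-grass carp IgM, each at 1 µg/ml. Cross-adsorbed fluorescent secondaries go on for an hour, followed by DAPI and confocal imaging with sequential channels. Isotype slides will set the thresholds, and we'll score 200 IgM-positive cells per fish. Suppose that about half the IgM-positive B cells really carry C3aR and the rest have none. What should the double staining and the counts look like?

I picture myself as a B cell leaving the head kidney. During dissociation I might meet some C3a and internalise receptor, but washing soon dilutes the ligand. To look negative I would have to lose nearly all my accessible receptor, which seems unlikely with prompt, cold handling. I am then flattened and fixed within minutes, so during the overnight incubation I cannot cap, shed or swallow the antibodies.

If I lack C3aR, could the rabbit antibody light me up anyway? Peptide purification has removed most anti-KLH and unrelated IgG, the concentration is low, and isotype thresholds allow for general stickiness. A protein sharing the epitope would escape that control, but it would have to be abundant on cells like me, and nothing here suggests one. Staining receptor-transfected and untransfected cells would check this.

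Back at the microscope, I expect small cells with large DAPI-stained nuclei and IgM-positive rims. About half should also show a continuous or patchy C3aR rim, not necessarily overlapping IgM exactly, while the rest stay at background. That means roughly 100 double positives per 200, typically 86–114 from sampling alone, with additional variation between fish. Some IgM-negative cells, especially myeloid cells, will probably show C3aR too.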